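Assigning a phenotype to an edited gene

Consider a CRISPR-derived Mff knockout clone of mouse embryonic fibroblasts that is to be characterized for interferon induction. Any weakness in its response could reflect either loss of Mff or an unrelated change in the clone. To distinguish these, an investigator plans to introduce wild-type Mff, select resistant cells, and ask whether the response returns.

A negative result from this design would not show that the defect is off-target. Stably expressed wild-type Mff has failed to complement such fibroblasts, although this need not happen in every line. The protein is made, but heavy phosphorylation at S146 prevents its antiviral action. Neither its abundance nor mitochondrial fragmentation establishes that it works.

Complementation is judged by transfecting 1 µg/mL low-molecular-weight poly(I:C) into parental, empty-vector knockout and add-back cells. IFN-β mRNA is compared with unstimulated wells at 8 h, before the parental response wanes. A stable line that recovers clearly toward the parental level can be kept.

A line that does not recover should be blotted for phosphorylated and total Mff to help find the cause. The test is then repeated with a form known to rescue, either transient wild-type Mff or stable S146A.

Assigning this phenotype requires no permanent line. The investigator should therefore start with unselected wild-type plasmid, made up to 1.25 µg of DNA per well with empty vector, and judge it by the 8 h response.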